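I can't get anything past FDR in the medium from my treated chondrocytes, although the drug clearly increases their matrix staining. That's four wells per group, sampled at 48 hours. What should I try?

Most likely you have too little power to see small changes against a rich medium. Four wells per group rarely survive correction across thousands of features, so this doesn't show that metabolism is unchanged. I'd work through it in this order:

1. Check the existing data. Remove background and duplicate adduct features, along with those above 30% CV in pooled QCs, then log transform and use a moderated test such as limma. An excess of small raw p-values suggests real effects with too little power, while a flat histogram favors changing what you sample.

2. See whether the cells measurably changed the medium. Compare it with medium incubated without cells. If little differs beyond glucose and lactate, halve the volume or raise the density, and collect for 24 hours in low-serum or serum-free medium, after confirming that the drug still works there.

3. Add the cells themselves. Matrix precursors such as UDP-sugars stay intracellular, so medium can miss the relevant change entirely. Rinse about a million cells quickly with cold saline and extract in cold 80% methanol. Normalize to DNA from parallel wells, because extra matrix distorts protein measurements. If you're after a secreted signal, look up the cellular changes in the raw medium files with no intensity threshold, since an exported metabolite may fall inside cells yet be too dilute outside for peak picking.

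4. Match the timing to the phenotype. Staining accumulates over days, and 48 hours may miss the active period. Use ACAN and COL2A1 expression to choose one time as the response begins and another near its peak, keeping the interval since feeding constant.

5. Replicate with about six independent donors or preparations, each split between drug and vehicle and analyzed as pairs. Specify a panel of 20 to 40 metabolites beforehand, including glucose, lactate, glutamine, proline, glycine and UDP-sugars, to reduce the testing burden.

Before the larger run, measure glycosaminoglycan per DNA by DMMB in both the cell layer and the medium. Stronger staining can reflect more cells or better matrix retention, and neither requires much metabolic change. If synthesis really is up but concentrations stay flat, try carbon-13 glucose tracing, since flux can rise without pools changing.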